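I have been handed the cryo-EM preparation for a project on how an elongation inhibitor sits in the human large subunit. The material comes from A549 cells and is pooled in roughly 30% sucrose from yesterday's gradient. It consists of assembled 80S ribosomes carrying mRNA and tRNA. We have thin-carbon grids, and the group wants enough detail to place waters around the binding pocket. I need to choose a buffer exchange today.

Is there any reason to keep the sugar? There would be if I were freezing isolated subunits. Free 60S particles can aggregate or lose order in their outer rRNA once sucrose is gone, possibly through contact with the concentrator membrane or the air–water interface. For those, I would keep about 12% while concentrating and 1.2% on the grid.

However, although my binding pocket lies in the large subunit, the particles in this tube are complete 80S ribosomes. These are routinely frozen without sucrose, so the concern about free subunits does not apply, and leftover sugar would cost me contrast.

I will therefore do the ordinary exchange into sucrose-free buffer, keeping the sample cold and maintaining enough magnesium to hold the ribosomes together. The inhibitor will stay in the buffer so that it does not wash off. Then I will adjust the particle concentration, apply the sample to glow-discharged carbon, blot and plunge. Once the usual screening shows suitable ice and well-spread particles, I can collect data and refine around the pocket.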